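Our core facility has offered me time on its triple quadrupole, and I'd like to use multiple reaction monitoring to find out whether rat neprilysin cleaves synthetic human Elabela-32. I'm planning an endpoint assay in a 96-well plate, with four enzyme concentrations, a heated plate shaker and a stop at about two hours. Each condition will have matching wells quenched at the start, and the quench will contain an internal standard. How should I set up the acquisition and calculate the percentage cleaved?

Build the method to count oxidized full-length Elabela as well as the unmodified peptide. In this reaction, the oxidized form can grow to nearly half of the total by your endpoint without detectable cutting. The first quadrupole would reject its heavier ions if you used only the usual transitions, and you would score them as cleaved.

1. Run a pilot reaction and collect full scans across m/z 300–1200 at zero and 120 minutes. Look for cleavage products and for full-length precursors shifted by 16/z per oxygen, which is about 2.7 for a 6+ ion.

2. If a shift is unclear, reduce the disulfide and scan again. A cut inside the loop adds 18 Da without freeing a fragment, and that is easily confused with 16 Da at high charge.

3. Set up transitions for the unmodified peptide, each oxidized form and the internal standard. Choose product ions from each form's own spectrum, since only products that retain the added oxygen will shift. Include any cleavage products you find.

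4. Acquire all of these in every well. Calculate T = (unmodified area + oxidized areas)/internal standard area. The percentage uncleaved is 100 × T(end)/T(start), using the matching starting wells.

5. Check the total, because summing assumes similar signal per mole and different transitions can respond differently. If T shifts as oxidation increases and full scans show no cleavage products, first try calibrating with an oxidized standard, then add molar amounts.

6. Keep enzyme-free wells, but don't automatically subtract them. The cause of the oxidation is unknown, and they can correct for it only if parallel wells with and without enzyme, scanned promptly, show equal increases.

Where T falls and cleavage products grow, report 100 minus the percentage uncleaved. Where T holds steady and no products appear, report no detectable cleavage, however far the unmodified signal has dropped.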